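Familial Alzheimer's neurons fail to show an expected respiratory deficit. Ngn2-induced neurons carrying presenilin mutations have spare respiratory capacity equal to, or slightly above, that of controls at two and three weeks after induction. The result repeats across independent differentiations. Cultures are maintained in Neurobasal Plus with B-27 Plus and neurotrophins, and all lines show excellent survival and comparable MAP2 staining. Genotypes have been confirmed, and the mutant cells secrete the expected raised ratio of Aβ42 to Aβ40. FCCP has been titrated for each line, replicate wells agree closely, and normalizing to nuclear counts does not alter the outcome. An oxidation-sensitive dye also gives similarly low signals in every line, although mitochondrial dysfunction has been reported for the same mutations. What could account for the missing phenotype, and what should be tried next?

The likeliest explanation is that the culture conditions protect the neurons. B-27 Plus is rich in antioxidants, which may prevent the damage that would lower spare capacity. Excellent survival and uniformly low dye signals fit this, although they don't prove it. Your checks make a respirometry fault unlikely, leaving three main possibilities:

- The medium is masking a vulnerability. From day 5, make Neurobasal Plus with 2% B-27 minus antioxidants the primary condition for every line, keeping the neurotrophins. Use several exchanges, since half changes leave substantial carryover, then feed every three days. The effect varies between labs, so check it against sister cultures in complete B-27, keeping the Plus system as a reference. Lower glucose shouldn't be necessary, but BrainPhys is a separate fallback, as it makes neurons work harder.
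- The neurons are too young. The Aβ ratio shifts as a direct result of altered γ-secretase activity, whereas mitochondrial injury takes time to accumulate. Assay on days 12 and 20, since even after withdrawal the deficit may take until day 20 with Ngn2 alone. Co-inducing miR-9/9* and miR-124 speeds maturation and can bring it forward to day 12. Choose a construct without Bcl-xL, which could also mask stress. If negative, repeat at five to six weeks. Slightly higher capacity could reflect early compensation, but I wouldn't interpret it without isogenic controls.
- The reported phenotype depends on another cell type. Ngn2 induction bypasses normal progenitor stages and gives essentially no glia, so findings from fibroblasts, astrocytes or mixed cultures may not transfer. Check the original model, and try astrocyte coculture or dual SMAD differentiation if it differs.

Run the medium comparison first, shortening the withdrawal for all lines if controls deteriorate. Add a sublethal challenge, such as 5 to 50 nM rotenone for 24 hours, in separate wells for oxidation, TMRM and neurite measurements. Include menadione as a positive control, since low dye signals mean little until the probe is shown to respond. Measure respiration before appreciable cell loss, or you may select the healthiest survivors, and test for an interaction between genotype and medium across three differentiations.

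A deficit appearing only after withdrawal would indicate increased susceptibility to stress. If older, challenged neurons still match controls, accept that respiration is preserved in this model and consider endolysosomal or calcium phenotypes, which are more closely tied to presenilin.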